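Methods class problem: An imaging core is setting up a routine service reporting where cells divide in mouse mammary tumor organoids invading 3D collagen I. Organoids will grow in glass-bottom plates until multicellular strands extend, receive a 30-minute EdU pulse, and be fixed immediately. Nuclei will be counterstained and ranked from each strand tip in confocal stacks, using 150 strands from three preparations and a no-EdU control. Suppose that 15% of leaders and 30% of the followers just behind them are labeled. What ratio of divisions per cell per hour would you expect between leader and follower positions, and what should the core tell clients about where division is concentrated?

The tempting calculation is 15/30, giving leaders half the division rate of followers. With one leader and one follower per strand, the counts are about 23 and 45, and the 95% interval on the ratio is roughly 0.3 to 0.8 before allowing for variation among preparations. Sampling noise is therefore an unlikely explanation if the preparations agree. The no-EdU control covers background, and poor penetration is implausible for a small nucleoside reaching exposed tips.

However, a 30-minute pulse measures the fraction of cells in S phase, which is approximately the rate of entry into S multiplied by its duration. Leaders with a five-hour S phase and followers with a ten-hour S phase would both enter at 0.03 per cell per hour and give exactly these percentages. Those durations are only illustrative, but nothing in the design measures them.

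A further assumption concerns location. A labeled cell must finish S and pass through G2, so it divides several hours after the moment at which its position was recorded. During that time, cells in invading strands can move several cell lengths and exchange places. A labeled follower could advance and divide at the tip, while a labeled leader could drop back or stall in G2. How often this happens in these organoids is unknown, and more fixed strands would not reveal it. A mitotic stain would locate division more directly, but its frequency would still depend on how long mitosis lasts.

The ratio of divisions per cell per hour therefore cannot be determined from these data, and reporting 0.5 risks directing clients to the wrong position. The core should say only that leaders are about half as often in S phase. To report where cells divide, it should use the glass-bottom plates for time-lapse imaging with a live nuclear label, scoring position at each mitosis and dividing the counts by the cell-hours observed at that position.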